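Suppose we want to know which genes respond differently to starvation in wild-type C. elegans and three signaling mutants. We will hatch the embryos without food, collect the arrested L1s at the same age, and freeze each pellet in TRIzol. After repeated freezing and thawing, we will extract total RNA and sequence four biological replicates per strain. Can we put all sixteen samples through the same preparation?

The usual approach is to give every strain identical treatment, and its weakness is that identical treatment needn't have an identical effect. You meet that weakness when starved L1s are opened with SDS-DTT and pronase for antibody staining. There, anecdotally, one strain may be ready in about 7 minutes while another takes nearer 30. So you pilot each strain with matched pellets, and you stop each tube as fragments and single cells start to accumulate.

Now look at what happens to our larvae. They go into TRIzol and are lysed. There is no pronase step, and we have no need to catch an animal at the moment when it admits antibody but still holds together. We want it broken down completely. Having starved L1s of several genotypes doesn't by itself create a digestion time to calibrate.

So use one extraction protocol for all sixteen samples. Spread the genotypes evenly across batches, check RNA yield and integrity as you always would, and go on to make the libraries.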